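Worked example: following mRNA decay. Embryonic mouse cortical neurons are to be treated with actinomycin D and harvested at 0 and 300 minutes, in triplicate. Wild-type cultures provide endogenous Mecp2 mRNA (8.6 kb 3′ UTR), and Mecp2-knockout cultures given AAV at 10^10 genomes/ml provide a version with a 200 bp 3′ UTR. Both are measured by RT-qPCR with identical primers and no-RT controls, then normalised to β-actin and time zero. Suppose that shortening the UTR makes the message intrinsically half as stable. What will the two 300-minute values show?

Actinomycin D intercalates into DNA and stops transcription from both chromosomes and AAV episomes, so each existing pool of mRNA decays without replacement. Dividing by the time-zero value removes differences in starting abundance. With first-order decay, halving the half-life doubles the rate constant, which squares the fraction remaining at any given time.

The two messages sit in hosts of different genotype, which could matter if the knockout neurons degraded RNA differently. To erase the effect, however, they would have to stabilise this message about twofold relative to β-actin. Both cultures are embryonic cortical neurons, and the cells containing the viral message also have MeCP2 restored, so such a shift is unlikely.

The short-UTR message will therefore give the lower 300-minute value, approximately the square of the endogenous value if β-actin decays little. For illustration, an endogenous half-life of five hours would leave about 0.50, while the viral message, with a half-life of 2.5 hours, would fall to about 0.25. Slow decay of β-actin would raise both values by the same factor.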